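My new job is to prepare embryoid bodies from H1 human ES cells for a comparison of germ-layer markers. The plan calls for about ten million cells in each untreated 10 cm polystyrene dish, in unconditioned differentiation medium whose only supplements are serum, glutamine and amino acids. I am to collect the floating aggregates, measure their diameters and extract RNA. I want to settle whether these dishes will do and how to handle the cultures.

Untreated plastic does not always keep human ES cells afloat. When they are seeded thinly in fibroblast-conditioned medium with 10 µM Y-27632 continuously present, they attach and go on self-renewing, mostly as separate cells. Loosened junctions probably contribute to that scattering. With such a recipe, collecting the liquid would leave my culture behind.

My recipe contains no ROCK inhibitor, however. The medium is also unconditioned, and ten million cells in this dish is well over ten times the density used for dispersed growth. These are the ordinary conditions for floating embryoid bodies, so I can treat the dishes as nonadhesive. I need neither a special coating nor an attachment pilot.

First, I will grow enough healthy, undifferentiated colonies to supply every dish, and save some starting cells as the reference for RNA measurements.

Second, I will lift the colonies as small clumps and wash away the maintenance medium. I will dissociate and count a small sample to estimate the cell number.

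Third, I will resuspend the clumps in the specified medium, put about ten million cells in each untreated dish, and incubate at 37 °C in 5% carbon dioxide.

Fourth, I will feed about every two days. Since the aggregates will be in the liquid, I will transfer it to a conical tube, let them settle, replace the spent medium and return them with a wide-bore pipette.

Fifth, on each collection day I will photograph them at a calibrated magnification and measure their diameters. I will then let them settle, wash them and lyse them for RNA.

Finally, I will compare ectoderm, mesoderm and endoderm markers with the starting sample. The dishes on the shelf are right for this work, and I will set up the cultures as written.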